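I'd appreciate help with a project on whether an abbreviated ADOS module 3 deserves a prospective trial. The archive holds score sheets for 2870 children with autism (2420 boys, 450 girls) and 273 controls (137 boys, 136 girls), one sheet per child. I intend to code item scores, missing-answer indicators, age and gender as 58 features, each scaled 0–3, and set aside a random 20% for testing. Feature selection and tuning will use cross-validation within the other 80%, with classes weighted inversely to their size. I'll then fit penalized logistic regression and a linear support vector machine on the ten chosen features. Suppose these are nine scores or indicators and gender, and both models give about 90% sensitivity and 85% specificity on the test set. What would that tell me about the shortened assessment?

A linear classifier adds up weighted features, and with balanced class weights it will use anything that distinguishes the groups, including who was recruited. Your cases are 84% boys and your controls 50%, so gender is bound to look useful, which raises the question of how much of the performance it supplies.

Calling every boy autistic would give 84% sensitivity but only 50% specificity, a balanced accuracy of 67%. Your models reach about 87.5%, which gender cannot explain. Its added contribution alongside strong behavioural items is smaller still, roughly a couple of points if those items work similarly in both sexes. Refitting without gender would give the exact figure. Report boys and girls separately too, since the gender term will favour sensitivity in boys and specificity in girls.

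The result would therefore tell you that about nine entries from the score sheet carry enough information to separate these groups well. Because selection and tuning stayed within the training data, the test figures are fair estimates for children like those in the archive. With about 574 test cases and 55 controls, the 95% intervals would be roughly 87–92% for sensitivity and 73–93% for specificity.

That is good enough to justify a prospective trial. Its job would be to establish whether these items, scored here during a full ADOS, perform as well in a shorter session against an independent diagnosis.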